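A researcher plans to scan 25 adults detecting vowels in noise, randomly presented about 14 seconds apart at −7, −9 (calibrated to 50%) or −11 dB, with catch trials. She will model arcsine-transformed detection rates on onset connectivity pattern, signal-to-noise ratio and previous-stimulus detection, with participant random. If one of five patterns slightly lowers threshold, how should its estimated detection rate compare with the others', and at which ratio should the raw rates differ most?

Let's draw a psychometric curve crossing 50% at −9 dB, then shift it slightly left for our pattern. The vertical gap is approximately the shift multiplied by the local slope, so it is largest where the curve is steepest.

Now suppose we got the wrong answer despite clean catch trials. Could adjusting for previous detection have manufactured the link? That covariate precedes the current stimulus, so it cannot be a consequence of the current response. To distort the result appreciably, it would need strong relationships with both the onset pattern and other causes of detection. With randomised levels and about 14 seconds between stimuli, we expect modest carry-over, and adjustment is more likely to remove a little confounding. Fitting without it is an easy check, but we wouldn't expect a reversal.

Could we instead have missed the steep part of the curve? Thresholds can drift in the scanner, but they would have to move by about 1 dB, half our spacing, before a neighbouring level became the most sensitive. That could happen in individuals, but a group-wide drift is less likely if calibration matches scanning conditions, and the overall rate at −9 dB would expose it.

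So we expect the threshold-lowering pattern to have a modestly higher estimated detection rate than the other four, with the raw difference greatest at −9 dB and smaller, in the same direction, at −7 and −11 dB. If the curve is shallow across this range, the three gaps will be fairly similar. The arcsine transform also stretches differences near the extremes, so we may see a main effect of pattern without a clear interaction with signal-to-noise ratio.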